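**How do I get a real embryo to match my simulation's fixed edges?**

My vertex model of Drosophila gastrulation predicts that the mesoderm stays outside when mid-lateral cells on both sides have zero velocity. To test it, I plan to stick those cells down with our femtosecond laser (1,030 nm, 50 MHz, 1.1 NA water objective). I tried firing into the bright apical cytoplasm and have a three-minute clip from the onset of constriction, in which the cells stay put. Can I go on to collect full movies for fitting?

**Best answer**

Move your focus up first, to where the cells touch the vitelline membrane. Cauterization at that interface should last through invagination. At 2–5 μm beneath the tissue surface, expect some resistance followed by detachment, which would leave you fitting fixed edges to moving tissue.

Your clip cannot tell which you made, because untreated cells would also have stayed put. Their main ventral shift only begins some six minutes after the mesoderm has lost 20% of its apical area.

Use 40 ms exposures with around 200 mW at the filled back aperture. Run a lengthwise line down each side, and keep refocusing so that every spot lands on the curved interface.

Then record the entire invagination and reslice across each line to get kymographs. If either side starts moving ventrally, remove its zero-velocity condition at that frame or stop fitting. One freed side can permit late invagination, which would appear to refute your model. This depth advice is bench experience and gives no dependable release time, so inspect each embryo.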